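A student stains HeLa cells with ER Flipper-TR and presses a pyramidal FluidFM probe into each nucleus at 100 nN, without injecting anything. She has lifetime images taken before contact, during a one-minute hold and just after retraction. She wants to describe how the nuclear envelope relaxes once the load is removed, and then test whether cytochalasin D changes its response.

**1. What should she expect just after retraction?**

She should expect envelope, ER and contact-site lifetimes to climb above their indented values. Treating retraction as unloading predicts the wrong sign, because pulling a pyramid out of a deep indentation appears to stress the cell again. Slow recovery could keep lifetime high, but could not raise it. Membrane dragging on the tip is a possible, untested cause.

**2. How should she collect the recovery and drug data?**

Above all, she should switch to a sharpened cylinder, such as one with a 1 µm aperture and a 50° bevel. Lifetime then stays level or falls slightly after withdrawal. Cylinders load the contact site more and the ER less, and can reveal actin effects that pyramids mask. Any pyramid runs need a cylinder comparison of similar stiffness.

She should run a force series at 1 µm/s, expecting puncture around 10–50 nN for cylinders and 50–100 nN for pyramids, and treating 150 nN as penetrating. With hold time and retraction speed fixed, she should take 18–40 second images of drug and vehicle cells before contact, throughout the hold, immediately after withdrawal and five minutes later.

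**3. How should she analyze them?**

She should separate the envelope, ER and contact site, since the indented envelope alone looks similar with either probe. She should fit a two-exponential reconvolution, fix the short component within each image and use the long one. For each cell and region, loading is indented lifetime minus baseline. The withdrawal response is the first lifetime after retraction minus the last in contact, and a positive value must not be fitted as passive relaxation.

That value should exceed drift in untouched cells and creep in cells held indented equally long. Even then, the dye reports lipid packing and cannot prove a mechanical cause. The evidence is limited, so she should measure the rise's size and duration in a pilot.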